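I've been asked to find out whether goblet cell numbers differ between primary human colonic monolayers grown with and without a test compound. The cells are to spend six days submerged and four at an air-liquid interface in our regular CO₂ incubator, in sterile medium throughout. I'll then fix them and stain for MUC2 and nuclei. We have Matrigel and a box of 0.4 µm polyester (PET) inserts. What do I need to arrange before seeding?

My count needs a continuous sheet on the day of fixation, so I should think about whether these inserts will give me one.

I know of a situation where they let these cells down. In static interface culture, a monolayer on Matrigel-coated 0.4 µm PET can look fine in air and then develop damaged patches when the gas above it becomes anaerobic. After a day with even the probiotic *Lactobacillus rhamnosus* GG, much of it is dead and little remains attached. For that work I would use 8 µm PET with a dried collagen I film anchored under the Matrigel.

My cultures end after four days in ordinary incubator gas, and they never receive bacteria. Monolayers stay continuous on 0.4 µm PET under exactly those conditions. I'm also not using their appearance in air to predict how they will cope with a later stage, because the aerobic sheet is the very thing I'm measuring. Making collagen films would add work without solving any problem I have.

The job therefore goes like this:

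1. I'll coat the stock inserts with Matrigel and seed both groups from one cell preparation.
2. I'll grow them submerged for six days and check that they are confluent.
3. I'll remove the apical liquid and feed from below for four days, using Advanced DMEM/F12-based medium with 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin conditioned medium giving 20 ng/mL Wnt-3a.
4. One group will receive the compound and the other its vehicle, on the same schedule.
5. I'll fix and stain everything together, then image fields chosen the same way on each membrane.
6. I'll divide MUC2-positive cells by total nuclei for each insert and compare the groups.

The box on the shelf is right for this, and I'll start coating as soon as the cells are ready.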